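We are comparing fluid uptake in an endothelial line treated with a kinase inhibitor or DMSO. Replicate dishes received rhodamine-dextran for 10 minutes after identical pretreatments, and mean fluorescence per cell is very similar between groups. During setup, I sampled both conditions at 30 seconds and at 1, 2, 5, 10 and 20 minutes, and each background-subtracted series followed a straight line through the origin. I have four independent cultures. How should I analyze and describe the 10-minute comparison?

Fluorescence builds up as cells take in labeled medium and falls as they return it. When that return is fast, uptake curves bend within minutes, and a drug that slows both movements can conceal an entry defect. Latrunculin A does this in S2R+ cells, and such cases need a pulse of about 1 minute and a separate efflux measurement.

Your signal, however, is proportional to time from 30 seconds to 20 minutes in both conditions. Appreciable exit over that period would have flattened the curves. The 10-minute value therefore reflects entry, and you can analyze it as planned without further pulses or a chase.

Subtract background, average the cells in each dish, and calculate an inhibitor-to-DMSO ratio for each culture. Treat the four cultures as your replicates. Compute the mean and 95% confidence interval of the log ratios, then convert them back to ratios.

If the interval includes one, report that the inhibitor had no detectable effect on fluid uptake rate at this dose. Give the interval so that readers can see how large a change remains possible.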